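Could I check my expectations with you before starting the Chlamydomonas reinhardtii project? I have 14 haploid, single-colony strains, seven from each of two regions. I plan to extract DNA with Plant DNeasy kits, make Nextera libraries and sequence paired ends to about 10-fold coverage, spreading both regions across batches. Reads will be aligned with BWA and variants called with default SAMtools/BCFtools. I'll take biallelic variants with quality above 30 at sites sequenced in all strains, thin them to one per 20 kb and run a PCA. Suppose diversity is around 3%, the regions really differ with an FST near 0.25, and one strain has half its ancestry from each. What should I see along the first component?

The first thing I'd check is whether the quality cutoff could reshape the picture. At 10-fold coverage, a true alternative allele in a haploid is usually supported by nearly every read, so it should comfortably pass 30. Some errors will get through, but with 3% diversity they should be heavily outnumbered by real variants. They also tend to be private to single strains, adding scatter without creating a shared axis. To compete with an FST of 0.25, errors would have to be abundant and correlated across strains, which is unlikely with the regions spread across batches.

The default caller also assumes diploidy, so mismapped repeats and errors can appear as heterozygotes. Most true sites will still be called homozygous, and coding them as 0 and 2 instead of 0 and 1 doesn't change the PCA. I'd set ploidy to 1, but I wouldn't expect it to alter the grouping.

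Finally, uneven Nextera coverage of this GC-rich genome, together with poor mapping in divergent stretches, will remove sites when you require data from all strains. You only need one variant per 20 kb, though, and there should be hundreds in a typical window before filtering. Even heavy losses would leave roughly 5,000 markers across the 110 Mb genome, far more than this separation requires.

You should therefore see two clearly separated regional groups on PC1, with the mixed strain roughly halfway between them. It may sit somewhat off centre, depending on which ancestry blocks it inherited. As a rough estimate, PC1 will explain about a fifth of the variance, with later components much smaller and mostly reflecting differences within regions. Which region falls on the positive side is arbitrary. Your plan should show this structure as it stands.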